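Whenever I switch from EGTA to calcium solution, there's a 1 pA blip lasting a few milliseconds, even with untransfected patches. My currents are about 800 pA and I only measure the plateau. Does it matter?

No, it doesn't matter for your measurement. The blip is about 0.1% of your signal and is over before you measure the plateau. Since it also appears in untransfected patches, it is most likely a small electrical or mechanical artifact of switching solutions.

Keep taking the baseline in EGTA just before the switch and averaging over the plateau as usual. There is no need to subtract it or change the rig.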